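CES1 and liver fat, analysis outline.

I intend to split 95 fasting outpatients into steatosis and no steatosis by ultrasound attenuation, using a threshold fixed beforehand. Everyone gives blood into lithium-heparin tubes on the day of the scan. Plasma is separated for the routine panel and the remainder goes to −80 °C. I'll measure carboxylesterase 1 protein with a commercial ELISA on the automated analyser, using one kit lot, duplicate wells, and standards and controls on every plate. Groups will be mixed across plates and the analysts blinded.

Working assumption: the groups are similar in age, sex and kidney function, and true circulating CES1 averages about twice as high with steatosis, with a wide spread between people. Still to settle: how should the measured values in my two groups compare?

The measured ratio will follow the true ratio as long as the assay responds proportionally and recovers CES1 similarly in both groups. Capacity is the first consideration. Taking 10 ng/mL as a rough working concentration, 100 µL contains 1 ng of this 60 kDa protein, or about 17 femtomoles. A coated well plausibly offers hundreds of femtomoles of binding sites, so the antibody is unlikely to run out. Higher concentrations could exceed the top standard, but this would be visible and is corrected by dilution.

The plasma matrix is the second consideration. The tubes contribute roughly 15 to 20 IU/mL of heparin to every sample, so any proportional effect on recovery cancels in the ratio. Steatosis may bring higher triglycerides, but fasting, dilution and washing limit their influence. Abolishing a doubling would require recovery to be halved in the steatosis group alone, whereas a differential effect of even 10% would still leave a ratio of 1.8. The ELISA also measures protein, so loss of esterase activity during handling need not reduce the signal.

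Finally, ultrasound will misclassify some people near the threshold. If the doubling refers to true steatosis and roughly 10% of each group is mislabelled, means of 1 and 2 become 1.1 and 1.9, a ratio of about 1.7. That narrows the difference without removing it.

The steatosis group should therefore measure about twice as high, or slightly less, with considerable overlap between individuals. Assuming a rough between-person standard deviation of 0.7 in natural logs, which dwarfs assay imprecision of about 0.1, the groups sit about one standard deviation apart. With a nearly even split of 95 patients, an observed ratio of 2 would carry a 95% confidence interval of roughly 1.5 to 2.7. The plan stands, and the result is best reported as a ratio of geometric means.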